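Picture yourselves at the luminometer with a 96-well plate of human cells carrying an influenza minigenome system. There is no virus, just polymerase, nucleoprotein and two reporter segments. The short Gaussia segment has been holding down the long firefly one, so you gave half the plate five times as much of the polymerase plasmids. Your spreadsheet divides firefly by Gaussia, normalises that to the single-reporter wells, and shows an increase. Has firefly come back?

A ratio can rise while every signal in it falls. Adding polymerase without nucleoprotein can do just that, hitting the long reporter hardest. If firefly alone drops furthest, your normalised ratio flatters the treatment. So divide raw firefly in the two-reporter wells by its baseline value, and claim rescue only if the result is reproducibly above one. To get there, try raising polymerase and nucleoprotein in proportion, at constant total DNA, even if extra nucleoprotein alone does nothing. The evidence comes from one system, so compare those conditions in your own cells.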